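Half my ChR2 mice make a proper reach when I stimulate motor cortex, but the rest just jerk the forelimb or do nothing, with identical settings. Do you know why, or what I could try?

Most likely you are stimulating slightly different parts of the motor map, or recruiting different amounts of cortex. Identical laser settings rarely give identical activation across mice. I'd consider these causes, in order.

1. The fiber may be off the reach site. Complex movements come from fairly small regions whose positions vary, and neighboring sites can give simple jerks. If you have optical access, map in 0.25 to 0.5 mm steps, starting near the rostral forelimb area, roughly 2 mm anterior and 1 to 1.25 mm lateral to bregma. In future mice, map before cementing the fiber.
2. Expression or light delivery may differ. Weak recruitment can give a twitch without the full movement. Measure output, inspect for blood or thickened bone, and try about 1, 2, 5 and 10 mW. If more light turns jerks into reaches, set power relative to each mouse's movement threshold. With a virus, use one batch and wait at least three to four weeks.
3. The train may be marginally short. Brief stimulation tends to give twitches, while reaches usually need several hundred milliseconds. Try 500 ms of 5 ms pulses at 40 to 50 Hz, at least 10 s apart. Stop and reduce the dose if jerking outlasts the light, since that can be a seizure.
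4. State and posture may vary. Anesthesia suppresses complex movements, and the paw's starting position changes the trajectory. Test habituated, awake mice from a consistent resting posture, or keep anesthetic depth closely matched.

The quickest test is one filmed session with a good mouse, a jerker and a nonresponder, varying power, then duration, then position. Rescue by power suggests weak recruitment, whereas a jerk that only gets bigger suggests the wrong site.

If nothing helps, or the implants are fixed, compare fiber positions and layer 5 expression in good and poor responders. Patchy viral expression would be a reason to switch to a transgenic line such as Thy1-ChR2.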